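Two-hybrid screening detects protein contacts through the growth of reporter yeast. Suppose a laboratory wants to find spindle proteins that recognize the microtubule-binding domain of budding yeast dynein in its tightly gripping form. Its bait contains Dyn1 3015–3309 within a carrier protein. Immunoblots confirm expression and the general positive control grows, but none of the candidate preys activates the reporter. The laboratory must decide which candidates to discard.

Most people would first relax the selection or raise bait expression. Neither corrects the bait's conformation. A difference of four residues resets the register of dynein's stalk helices, and 3015–3309 behaves as the weak 89:82 form. Partners that favor strong binding can therefore score negative.

Rebuild the bait before discarding anything. Place Dyn1 3097–3220 on the coiled coil of seryl-tRNA synthetase, preceded by 23 residues of the outgoing helix and followed by 29 of the return helix, with no flexible linkers. Test each prey against this graft, the old bait and a kinesin motor domain on the same scaffold.

Check purified versions by microtubule pelleting as well. Expect a Kd around 1 µM for the graft, with the old fusion roughly ninefold weaker, though that gap is loosely established.

Preys that touch the stalk require 3019–3309 (85:82), cross-linked through K3077C/A3250C. Test these in vitro without reductant, since the disulfide is unlikely to persist in the nucleus. Finally, confirm state preference with whole motor domain, comparing nucleotide-free and ATP–vanadate conditions.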